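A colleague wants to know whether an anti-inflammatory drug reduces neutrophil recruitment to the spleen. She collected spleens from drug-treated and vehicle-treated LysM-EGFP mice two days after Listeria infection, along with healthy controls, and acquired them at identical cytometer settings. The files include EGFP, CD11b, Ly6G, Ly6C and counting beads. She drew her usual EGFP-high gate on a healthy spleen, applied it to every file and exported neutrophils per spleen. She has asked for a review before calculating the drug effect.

The counts need redoing first. Healthy neutrophils are severalfold brighter than monocytes, but in established splenic Listeria infection their EGFP histograms should largely overlap. Her gate will admit monocytes if they have brightened, or miss neutrophils if they have dimmed. A drug acting only on monocytes could therefore appear to alter neutrophil recruitment.

She should regate the CD11b-positive cells without EGFP, taking Ly6G-positive, Ly6C-intermediate cells as neutrophils and Ly6G-negative, Ly6C-high cells as inflammatory monocytes. The drug effect should come from these neutrophil counts.

Evidence for the convergence is limited and qualitative, so she should also inspect it in her own files. For each mouse, she can overlay the two EGFP histograms and divide the neutrophil median by the monocyte median, expecting a ratio approaching one after infection. If the healthy controls separate and the antibodies still resolve both subsets in infected mice, merged peaks are probably biological. Comparing each subset with its healthy baseline will reveal which moved, and thus the direction of error in her original counts.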